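At a glance, I'd have said that jasplakinolide fully protects the spectrin scaffold of axons starved of growth factor, since the stained stretches look orderly. But the drug also leaves some stretches without spectrin, for reasons unknown. It takes a separate tubulin stain to show that axon is there.

My other reading concerns tetramers, probes that identify T cells by their receptors. In tumors they can find fewer cells than a cytokine assay does, probably because impaired cells bind them too weakly. The mechanisms may be unrelated, but each time something is present and unstained under the very conditions being studied.

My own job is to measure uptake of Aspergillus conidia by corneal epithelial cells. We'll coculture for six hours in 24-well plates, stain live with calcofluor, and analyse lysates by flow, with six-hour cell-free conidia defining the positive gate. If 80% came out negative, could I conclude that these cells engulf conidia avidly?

I too would be trusting a stain to work regardless of what its target has been through. My external conidia could be the bare axon stretches or the undetected T cells, only I'd be counting them as swallowed, and could mistake poor uptake for avid uptake.

With bronchial cells this does happen: conidia stain weakly while outside, probably from stalled germination, and time-matched cell-free controls give no warning. I can only suspect it for cornea, but 80% alone wouldn't establish anything.

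I'll run parallel wells with prelabelled conidia, fix them, and stain membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin. Then I'll count fully enclosed conidia in confocal z-stacks, both early and at six hours. Unless flow resolves two populations and agrees at both times, I'll report the imaging figure.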